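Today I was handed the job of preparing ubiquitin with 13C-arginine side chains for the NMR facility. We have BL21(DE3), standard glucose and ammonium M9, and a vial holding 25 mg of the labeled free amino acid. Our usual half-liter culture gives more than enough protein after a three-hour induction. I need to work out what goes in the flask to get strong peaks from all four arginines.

Normally I would total the arginine in new cells and product, reach 30–50 mg/L, and trust feedback inhibition, but that underestimates the need about twofold. Labeling traces a sigmoid, barely rising until around 40 mg/L and exceeding 85% only near 80–120 mg/L. Our half liter would put me at 50 mg/L, low on the steep part. I'll grow 250 mL and get 100 mg/L. Since other groups' outcomes vary, I'll check the arginine peak heights against unlabeled ubiquitin, normalized to the methyl signals, before handing anything over.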